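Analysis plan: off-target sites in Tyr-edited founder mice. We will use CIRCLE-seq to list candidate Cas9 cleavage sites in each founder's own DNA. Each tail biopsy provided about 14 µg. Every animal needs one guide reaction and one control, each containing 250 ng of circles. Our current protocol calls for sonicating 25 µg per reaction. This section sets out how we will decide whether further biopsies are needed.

We will defer further biopsies, because circle recovery can depend heavily on fragmentation, and the 25 µg requirement assumes sonication. First, we will fragment 4 µg of EDTA-free DNA enzymatically to about 300 bp and prepare circles as usual. A few micrograms may supply a whole reaction, although the evidence is limited, so this pilot will govern our decision. Recovery will be circle mass divided by input mass, and the requirement per founder will be 500 ng divided by recovery. We will request more tissue only if that exceeds the remaining DNA.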